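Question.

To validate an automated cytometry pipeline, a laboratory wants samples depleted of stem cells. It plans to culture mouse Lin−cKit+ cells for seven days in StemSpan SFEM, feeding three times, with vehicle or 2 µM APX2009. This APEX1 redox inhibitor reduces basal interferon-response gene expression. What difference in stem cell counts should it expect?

Model answer. The plan assumes that closing one supply line will lower a total. That fails whenever the surroundings offer another. Bacteria lacking their transferrin receptor can still grow on that iron-carrying protein under mild iron restriction, probably because another transporter collects iron that leaks from it.

Here the permissive surroundings are the medium. Albumin-containing SFEM encourages differentiation and the release of inflammatory cytokines, which probably make up for the inhibited signalling. Expect no detectable difference, for which a sound pipeline might be blamed.

The dependence on APEX1 redox activity is hidden in SFEM, and extra drug does not expose it. Prepare the samples in low-inflammation F-12 medium with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. There, the same dose should roughly halve the absolute stem cell count.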